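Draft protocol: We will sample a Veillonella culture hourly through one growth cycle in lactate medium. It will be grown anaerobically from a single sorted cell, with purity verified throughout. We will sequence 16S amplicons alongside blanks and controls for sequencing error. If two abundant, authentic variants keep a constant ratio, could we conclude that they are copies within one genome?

Comments: This resembles a risky inference, in which things that travel together are assumed to be physically joined. In a tongue community, separate species can maintain a steady ratio, probably because they occupy the same spot or support each other. Calling them gene copies then removes a real organism from the record.

For that to happen, there must be a second organism to do the tracking. Your culture descends from one cell and stays pure, so both sequences belong to that lineage. The conclusion would be sound, and the protocol can run as written.

1. Collect and sequence the hourly samples.
2. Calculate the ratio of the two variants in each.
3. If the result is as supposed, report one organism with two 16S variants and add their reads together.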